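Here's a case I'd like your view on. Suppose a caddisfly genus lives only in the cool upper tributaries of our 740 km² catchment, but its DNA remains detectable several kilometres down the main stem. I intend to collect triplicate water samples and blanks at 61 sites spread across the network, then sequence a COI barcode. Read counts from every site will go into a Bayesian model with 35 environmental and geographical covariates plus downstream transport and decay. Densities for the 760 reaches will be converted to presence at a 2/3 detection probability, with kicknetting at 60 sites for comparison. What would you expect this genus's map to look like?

Let's imagine that the map wrongly fills the main stem, although our blanks are clean and our triplicates agree. Working backwards, we reach the step those controls cannot see, where the model assigns DNA to its source. If it overestimated decay, it would need local populations to explain DNA that had drifted down. But we have sites across the network, and strong tributary signals fading downstream are just what upstream production, dilution and decay predict. The error would also have to push main-stem densities over the 2/3 threshold, which seems plausible mainly near the habitat boundary.

Could we instead have overfitted 35 covariates to 61 sites? Individual coefficients may well be poorly determined, but correlated covariates can trade places while giving much the same map. Each sample constrains many upstream reaches, and cool headwaters should follow a simple gradient such as elevation or drainage area. Site choice could change individual unsampled branches, but is unlikely to reverse that pattern.

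We should therefore expect presence concentrated in the cool upper tributaries, with most of the main stem mapped as absent even where its water contains detectable DNA. Kicknetting should broadly agree, with some mismatches at the lower range limits and in sparsely sampled tributaries.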